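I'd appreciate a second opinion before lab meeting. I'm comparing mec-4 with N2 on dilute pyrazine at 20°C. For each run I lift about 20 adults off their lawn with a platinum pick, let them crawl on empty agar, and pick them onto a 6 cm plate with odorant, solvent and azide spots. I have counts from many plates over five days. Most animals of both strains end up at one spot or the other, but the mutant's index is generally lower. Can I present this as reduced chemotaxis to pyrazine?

Dismissing the lower index as a handling artifact would be a hasty mistake. The familiar concern with mec-4 is that washing makes the animals clump for about 15 minutes, so wild type gets earlier access to the gradient. People who wash their worms should therefore let them separate before adding the odor. You moved yours with a pick and never washed them, so that cause is absent, and you have no reason to repeat the work with a waiting period.

Go ahead with the ordinary analysis. For each plate, calculate (pyrazine − solvent) / (pyrazine + solvent) from the worms at the two spots. Plot every plate, compare genotypes with plates as replicates while accounting for day, and give a confidence interval for the difference. Twenty animals make a very noisy index, so rely on agreement across plates and days. Show the fraction trapped as well, so that your audience can see that both strains reached the spots.

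If the interval supports a lower mutant index, present it as reduced chemotaxis to pyrazine at the dilution you tested.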